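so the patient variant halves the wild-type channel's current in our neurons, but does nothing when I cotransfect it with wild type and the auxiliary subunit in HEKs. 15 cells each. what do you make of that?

My best bet is that the variant competes with wild type for something scarce in neurons, quite possibly the auxiliary subunit, and your HEK transfection supplies enough for both. Fifteen cells each would usually reveal a halving, but HEK currents scatter widely, so check whether your confidence interval excludes it.

I'd fix wild-type DNA at the lowest amount giving a reliable current, add variant at 1:1, and test the auxiliary subunit at its present dose, a tenth of that and zero, if the channel works without it. Keep total DNA constant and record matched wild-type controls on the same days. Suppression appearing as the subunit falls supports competition, and rescue by extra subunit in neurons would be strong confirmation.

Next, the HEK assay may be hiding the effect. Large currents get compressed by series resistance error, so aim for 1 to 2 nA with about 80% compensation. The variant may also be poorly expressed in the cells you patch, so give it a linked fluorescent marker, check the protein and try a 3:1 excess.

If it still does nothing, it may need a neuronal partner, splice isoform or trafficking step. Compare surface and total wild-type channel in neurons and pursue the mechanism there. I wouldn't call the variant benign on this HEK result.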